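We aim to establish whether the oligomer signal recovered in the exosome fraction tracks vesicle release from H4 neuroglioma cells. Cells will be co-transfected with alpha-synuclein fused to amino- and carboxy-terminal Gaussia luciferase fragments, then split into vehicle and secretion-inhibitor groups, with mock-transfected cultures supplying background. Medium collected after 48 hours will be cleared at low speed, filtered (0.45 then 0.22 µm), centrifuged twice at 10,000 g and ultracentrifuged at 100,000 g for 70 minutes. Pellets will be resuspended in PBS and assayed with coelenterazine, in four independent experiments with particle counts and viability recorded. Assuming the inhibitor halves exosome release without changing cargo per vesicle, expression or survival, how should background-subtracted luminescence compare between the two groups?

Let's begin with the label. The luciferase fragments could alter sorting, but both groups carry the same constructs, and cargo per vesicle is fixed. That limits what we can say about untagged synuclein while leaving our ratio alone.

Next come the filters and tubes, which retain some vesicles. With matched volumes, they should take similar fractions from both groups. The inhibitor mostly leaves with the supernatant, so it has little chance to affect the light reaction.

The unwashed pellet deserves more thought, because free oligomers glow too, and mock cultures cannot subtract them. However, large aggregates are mostly removed beforehand, small oligomers sediment poorly, and a drained tube retains only a few tenths of a percent of the medium, as a rough estimate. If free material supplied a fifth of the control signal, our ratio would move from 0.5 to 0.6. It would have to dominate to hide the decrease, and a PBS wash would check the carryover.

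So we expect the inhibitor group to give about half the background-subtracted luminescence of vehicle, perhaps slightly more, with particle counts falling alongside it. That would support the oligomer signal tracking vesicle release.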